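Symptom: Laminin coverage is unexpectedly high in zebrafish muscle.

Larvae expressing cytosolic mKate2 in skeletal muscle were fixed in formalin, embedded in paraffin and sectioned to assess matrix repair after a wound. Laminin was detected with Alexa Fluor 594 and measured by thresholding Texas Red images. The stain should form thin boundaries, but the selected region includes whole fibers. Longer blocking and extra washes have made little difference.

Likely cause: The fibers may be supplying their own red light. Formalin, paraffin and dewaxing do not necessarily extinguish mKate2, and it needs neither antigen retrieval nor an antibody to be seen. Despite its far-red label, it passes through the same filters as Alexa Fluor 594. Blocking and washing will not remove a fixed fluorescent protein.

The resulting error is upward:

Selected area = laminin area + reporter area above threshold − area shared by both.

Broad fibers beside thin boundaries could multiply the apparent coverage several times.

Confirm and correct it as follows.

1. Take an unused section from a transgenic larva through dewaxing and rehydration. Apply DAPI only, and capture every channel you might use.
2. Prepare a nontransgenic sibling in the same way, with the same wound and recovery time, because damaged muscle may have different autofluorescence. Keep exposure and display limits identical. Additional signal inside transgenic fibers identifies persisting reporter.
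3. If it is present, label fresh sections with Alexa Fluor 647 and illuminate near 640 nm. This is the main remedy. Inspect the section from step 1 for bleed-through. Alexa Fluor 488 is an alternative where green autofluorescence is low enough.
4. Derive the threshold from the controls. A transgenic section without antibodies should return almost zero area in the new channel. Stain a nontransgenic section too, to verify the expected laminin pattern.
5. Repeat the measurement on the new slides. Avoid rescuing the old images by raising the cutoff, which loses laminin of similar brightness, or by masking fibers, which can remove the boundaries touching them.

Limits: Survival rests on qualitative observation in mouse airway, and dye interference is inferred from spectra. Steps 1 and 2 establish whether it applies to your fish. Low expression, extended fixation, decalcification or heat retrieval could weaken the signal. Test other fluorescent proteins separately.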